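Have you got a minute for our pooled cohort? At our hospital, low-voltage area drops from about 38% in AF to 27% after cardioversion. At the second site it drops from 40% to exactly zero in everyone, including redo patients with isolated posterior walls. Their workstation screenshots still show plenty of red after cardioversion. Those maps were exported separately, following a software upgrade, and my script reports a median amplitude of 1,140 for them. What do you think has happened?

Almost certainly the second site's post-cardioversion maps were exported in microvolts, and your script is reading them as millivolts. A median of 1,140 would then be 1.14 mV, which is plausible for an atrium in sinus rhythm. A cutoff of 0.5 would effectively become 0.5 µV, below the noise floor, so even an isolated posterior wall would count as healthy. The screenshots still show red because the workstation handles its own units correctly.

To confirm it, compare the headers of an old and a new export, looking for a unit or scale factor. Then match five to ten points to their workstation values, covering both scar and healthy tissue. A constant ratio of 1,000 settles it. A different constant ratio suggests raw amplifier counts, for which you'll need the vendor's conversion factor. If there is no consistent ratio, the upgrade has probably moved the columns and you're reading another field, so select bipolar voltage by name.

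Once confirmed, divide by 1,000 on import and rerun, leaving the original files untouched. Apply the conversion by export version rather than by site, since that site's AF maps appear to be in millivolts already. The isolated posterior walls should reappear as low voltage, and a few maps plotted on the workstation's colour scale should match the screenshots. Use that agreement as your test, as their true average needn't equal your 27%. If you can't reconcile the files, ask for both maps to be re-exported with identical settings, or have the areas measured on the workstation.

Hold the pooled results until this is fixed, and redo anything else derived from those amplitudes. It's also worth asking whether the upgrade changed filtering or point selection. Finally, have the script flag any map with a median outside roughly 0.05 to 10 mV, which will catch the same problem when your own hospital upgrades.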